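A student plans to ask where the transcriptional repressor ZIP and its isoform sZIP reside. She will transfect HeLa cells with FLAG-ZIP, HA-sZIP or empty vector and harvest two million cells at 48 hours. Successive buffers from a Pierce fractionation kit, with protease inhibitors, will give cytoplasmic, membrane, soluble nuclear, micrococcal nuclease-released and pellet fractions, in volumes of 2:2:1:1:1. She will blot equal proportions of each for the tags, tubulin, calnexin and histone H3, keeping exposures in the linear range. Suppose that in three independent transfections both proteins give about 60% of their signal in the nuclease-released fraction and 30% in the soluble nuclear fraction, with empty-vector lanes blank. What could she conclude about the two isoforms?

Both isoforms appear to be about 90% nuclear, with most of the protein bound to chromatin, since it is released when the DNA is digested. Loading equal proportions of each fraction makes those percentages comparable despite the different buffer volumes.

Poor separation could undo this if it had put the proteins in the wrong fractions. However, premature nuclear lysis would shift signal into the cytoplasmic and membrane fractions, and only about 10% remains for those and the pellet combined. Carry-over of unbound protein should diminish with each extraction, so it would hardly give twice as much signal at the nuclease step as at the preceding one. Any gross failure would also be evident on her own blots, as tubulin or calnexin in the nuclear fractions or histone H3 in the early ones.

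The straightforward reading therefore holds. Tagged ZIP and sZIP expressed in HeLa cells are both predominantly nuclear and mainly chromatin-associated, with a smaller soluble nuclear pool, and this assay shows no difference in their distribution.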